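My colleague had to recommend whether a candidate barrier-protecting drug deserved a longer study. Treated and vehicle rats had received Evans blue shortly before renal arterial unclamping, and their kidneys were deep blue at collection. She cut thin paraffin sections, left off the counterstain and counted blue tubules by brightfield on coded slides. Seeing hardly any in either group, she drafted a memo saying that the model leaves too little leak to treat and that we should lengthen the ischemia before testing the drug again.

The memo should wait, because this count cannot judge either the model or the drug. Deep blue parenchyma already indicates leak. Escaped dye can be undetectable in thin brightfield sections even without counterstain, so protected and unprotected kidneys could both score near zero. Longer ischemia might only create injury too severe to treat.

She should recut the existing blocks and immunostain for albumin, with peroxidase quenching and DAB detection. Sham tissue should show only faint vessels and small droplets. Injured sections processed without primary, and with DAB alone, will reveal false signal from heme.

She should then calculate, by zone and animal, the percentage of tubules with brown lumens or diffuse cytoplasmic staining, excluding vascular contents and reabsorption droplets. That comparison, checked against gross color and relative kidney weight, should drive the recommendation.

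Her original slides remain useful. Blue red cells show where blood returned, helping distinguish protection from failed reflow. Since the dye's failure is only sparsely documented, she should also verify that albumin-positive regions look colorless on those slides.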